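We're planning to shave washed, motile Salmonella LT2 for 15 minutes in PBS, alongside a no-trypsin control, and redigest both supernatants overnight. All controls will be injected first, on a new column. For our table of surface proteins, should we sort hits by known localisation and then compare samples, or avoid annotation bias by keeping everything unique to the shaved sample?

Carryover from shaved samples would be the usual concern, but your injection order keeps it out of the controls.

Keeping everything unique assumes that unwanted material reaches both tubes equally. When one tube's live cells are treated, release or recovery of that material can change too, and subtraction leaves it standing.

For you, that material is secreted protein. Expect soluble FlgM beside flagellin in the shaved sample, and little or none in the control. Trypsin may stimulate export, free cell-associated protein, or produce peptides that get through handling better; the cause is unresolved. Your second option would call FlgM a surface protein.

Take the first, because trypsin-only detection doesn't establish exposure, even after matched overnight digestion. Assign hits to surface-anchored, secreted and cytoplasmic groups, and then compare. Judge lysis in each treatment by ribosomal proteins and elongation factor Tu. Give secreted proteins unique to shaving their own table, headed "protease-dependent recovery".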